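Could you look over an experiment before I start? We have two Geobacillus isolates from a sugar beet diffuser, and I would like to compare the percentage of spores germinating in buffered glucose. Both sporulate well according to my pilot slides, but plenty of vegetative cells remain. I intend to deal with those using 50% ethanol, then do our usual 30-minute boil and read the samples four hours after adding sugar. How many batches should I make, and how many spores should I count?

The percentages you record will arise from two events: preparation makes spores responsive, and glucose then triggers them. Your ethanol step accomplishes the first by itself, as would your boil. Boiling ethanol-treated spores, however, nearly shuts the response down, whether or not you wash them first. Both isolates could read 5% or less and hide any real difference. Since you want the ethanol cleanup, omit the boil.

Here is the plan I would follow.

First, make three independent batches per isolate, allowing four days at 55 °C. Geobacillus is especially liable to lose its response if collected within two days or grown 5 °C warmer or cooler. Avoid seven-day cultures too if you might try lactose later.

Second, water-wash each harvest and reserve half. Expose the rest to 50% ethanol at 25 °C for one hour, followed by four changes of water. This is your main test material.

Third, boil part of the reserve at 100 °C for 30 minutes and put it on ice. That is your alternative activation. Leave the remaining reserve untreated, expecting little response. Also boil a little of the ethanol-treated material to check the loss directly, as support for it comes from a narrow range of strains. Do not substitute old stocks without tracing their purification.

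Fourth, incubate all four versions at 55 °C, each with and without 100 mM glucose.

Fifth, count 100–150 spores per condition under phase optics, initially and at four hours. Divide the dark and grey spores by the total n to obtain p, and attach the standard error √[p(1−p)/n]. Label values under about 5% as too low to quantify.

Finally, compare the isolates under the same single activation, and add time points only where it works. If one seems inert, consult both of its single-treatment samples and plate it on rich agar. Spores that ignore buffered glucose may still form colonies.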